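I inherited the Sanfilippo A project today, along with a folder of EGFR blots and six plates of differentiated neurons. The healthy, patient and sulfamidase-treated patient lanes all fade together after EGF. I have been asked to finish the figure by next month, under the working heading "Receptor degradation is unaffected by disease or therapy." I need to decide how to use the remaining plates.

That heading covers every receptor, but I have followed just one. Repeating EGFR cannot reveal trouble on another route. Raft-dependent CAR can persist in storage-disease neurons, and respond to enzyme, while EGFR behaves normally. The evidence is slim and concerns MPS VII, so I must check here.

I'll split each group between EGF and CAR's ligand, canine adenovirus type 2 fiber knob, chase until healthy cells clearly lose receptor, and compare receptor/actin against baseline. Progenitors would be quicker but could hide the defect. Meanwhile, I'm narrowing the heading to EGFR.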